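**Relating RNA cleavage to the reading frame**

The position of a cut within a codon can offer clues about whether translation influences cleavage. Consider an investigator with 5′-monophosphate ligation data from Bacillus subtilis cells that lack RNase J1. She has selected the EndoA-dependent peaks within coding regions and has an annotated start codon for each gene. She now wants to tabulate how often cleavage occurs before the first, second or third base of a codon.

Raw peaks would give the wrong frame. EndoA's 5′-hydroxyl products are unligatable until an unidentified activity in these cells removes two nucleotides and exposes a monophosphate. A cut before a codon's first base thus appears before its third.

For each cluster, take the most upstream peak, p, and assign the original end to p − 2. Count the cluster once, since further trimming adds peaks. With the start codon beginning at transcript position s, the codon position is ((p − 2 − s) mod 3) + 1. Confirm the inferred ends in kinase-treated libraries before interpreting any bias.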